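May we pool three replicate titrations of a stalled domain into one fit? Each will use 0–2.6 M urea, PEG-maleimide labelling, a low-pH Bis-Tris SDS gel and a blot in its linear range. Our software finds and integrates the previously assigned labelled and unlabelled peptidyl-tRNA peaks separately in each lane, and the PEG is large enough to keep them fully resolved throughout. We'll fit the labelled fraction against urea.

Pooling can conceal a shared bias, and one candidate arises whenever a conjugate's pretreatment alters its migration. Peptidyl-tRNA can run faster after intermediate urea concentrations, through an unexplained effect that disappears when RNase A removes the tRNA. The lower position signifies neither cleavage nor unfolding, but it can corrupt a fraction if a band leaves its measuring window or merges with another.

Your peaks are already identified, remain separate, and are integrated wherever they fall. Those are the conditions under which ordinary intensity measurements work, so go ahead. Calculate labelled/(labelled + unlabelled) for every lane, and fit the three sets together, with m fixed at the isolated domain's value as usual. Use the spread among replicates to estimate the uncertainty in the midpoint.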